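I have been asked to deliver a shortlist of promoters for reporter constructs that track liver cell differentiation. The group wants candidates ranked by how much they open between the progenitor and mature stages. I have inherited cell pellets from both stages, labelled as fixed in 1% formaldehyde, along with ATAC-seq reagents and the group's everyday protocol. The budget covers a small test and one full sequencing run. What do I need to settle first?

I should tagment these at 55 °C for 30 minutes. My ranking depends on promoters standing clear of background, and the everyday 37 °C could forfeit about a third of the attainable start-site enrichment. Cooler is better for native nuclei, but formaldehyde turns that around. I can tolerate marginally poorer enhancer coverage, and I will budget for extra mitochondrial reads.

This is not established for liver cells, so my small test will compare enrichment and mitochondrial load at both temperatures. Both stages then get the same setting before I rank anything.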